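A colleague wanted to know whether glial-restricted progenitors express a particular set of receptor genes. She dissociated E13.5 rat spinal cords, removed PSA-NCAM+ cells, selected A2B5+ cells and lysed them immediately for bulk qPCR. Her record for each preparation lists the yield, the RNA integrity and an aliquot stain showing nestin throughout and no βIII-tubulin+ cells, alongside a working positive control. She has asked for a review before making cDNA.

Sorting for A2B5+/PSA-NCAM− cells and lysing at once is standard, but it fails wherever neurons share that phenotype. In embryonic rat dorsal telencephalon they make up most of the fraction, and removing them takes about a week in bFGF on fibronectin/laminin with two passages. These preparations, however, came from spinal cord, and the fresh aliquots contained no βIII-tubulin+ cells. There is no neuronal population to remove, and culturing could alter receptor expression. She should make cDNA from the existing lysates and run the qPCR as planned.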